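Three cysteines hold the iron-sulfur cluster in certain enzymes. Replace one, rebuild the cluster chemically, and over half the activity may remain, probably because excess iron and sulfur fill the damaged site. A real attachment point then seems unimportant.

Irradiating dry soil can similarly fall short of its purpose. Resistant cells may survive and regrow after wetting, and their colonies get attributed to a strain added later. In both cases, a supposed zero still contains something functional.

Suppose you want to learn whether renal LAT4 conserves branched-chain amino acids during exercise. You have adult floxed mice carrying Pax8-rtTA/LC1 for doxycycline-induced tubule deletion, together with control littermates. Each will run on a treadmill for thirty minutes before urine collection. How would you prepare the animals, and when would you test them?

Start by asking what the disabling step leaves behind.

| Disabling step | Remainder | Mistaken reading |
|---|---|---|
| Replace a cysteine | Weakened site | The cysteine is dispensable |
| Irradiate soil | Living cells | All growth is the added strain |
| Delete the gene | Existing LAT4 in long-lived cells | Conservation doesn't need LAT4 |

The analogy warns that urinary losses could read low, but the timescale has to be learned. LAT4 protein outlasts its transcript by weeks, and cortical depletion is only about 30% at two weeks. Five weeks with a booster gives about 90%, although that is not a proven minimum.

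Give both genotypes 2 mg/mL doxycycline in 2% sucrose on days 0–10 and 28–30. By day 28, start isocaloric 18% and 40% casein groups, because a normal load may barely expose the defect. Test on days 35–36, then confirm roughly 90% protein loss in separately prepared cortical membranes.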